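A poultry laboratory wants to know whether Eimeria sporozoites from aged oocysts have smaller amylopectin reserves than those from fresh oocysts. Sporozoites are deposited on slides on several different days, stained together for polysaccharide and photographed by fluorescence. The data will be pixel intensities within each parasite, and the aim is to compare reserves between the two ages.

Periodic acid creates aldehydes in the polysaccharide, and Schiff reagent reacts with them to give a fluorescent product. As a rough model, intensity = background + k × amylopectin, where k combines preservation, staining and imaging.

It follows that two samples are comparable only when they share k. Also, a pixel passes a threshold T only when its amylopectin exceeds (T − background)/k. Lowering k everywhere thus preserves the ordering of samples while making all of them look emptier.

Preservation should therefore keep k high and constant. Alcohol would help if the polymer escaped into water, but amylopectin is insoluble. For Toxoplasma cysts, fixing and storing in −20 °C methanol actually yields less fluorescence than aldehyde fixation with buffer storage.

The resulting procedure is to fix for 30 minutes with 4% paraformaldehyde in phosphate-buffered saline (PBS), hold in PBS at 4 °C, and use identical staining times, exposure and thresholds throughout.

The methanol effect is unquantified and unexplained, and its extension to Eimeria is an inference. Test it by dividing one sporozoite suspension between the two treatments.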